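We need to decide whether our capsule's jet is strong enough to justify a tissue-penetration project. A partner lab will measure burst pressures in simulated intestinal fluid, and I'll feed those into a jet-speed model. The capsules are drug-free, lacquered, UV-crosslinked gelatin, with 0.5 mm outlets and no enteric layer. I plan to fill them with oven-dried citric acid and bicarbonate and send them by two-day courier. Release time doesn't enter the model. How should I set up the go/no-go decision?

Change the fill first, or you may cancel a workable project. Drying the acid makes these capsules pressurize slowly and cuts burst pressure by more than half. Ideal jet speed is the square root of twice the gauge pressure divided by liquid density, so your predicted speed would drop by about 30% or more.

1. Use undried citric acid monohydrate.
2. Assemble the capsules and close their foil pouches at 15–19% relative humidity. Omit desiccant so the shells don't become brittle.
3. Ship at room temperature, and book testing within three days of assembly, which is as far as stability is established.
4. Tell your partner to keep recording through a late burst. Storage delays it while leaving pressure similar.
5. Fix your required speed beforehand, and calculate a speed for each capsule.

Should stable release time become necessary, use dried acid with Tecoflex, an enteric covering and a 30-minute simulated gastric stage, and measure that build afresh. For now, ship the undried version and proceed to tissue tests if its speeds clear your threshold.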